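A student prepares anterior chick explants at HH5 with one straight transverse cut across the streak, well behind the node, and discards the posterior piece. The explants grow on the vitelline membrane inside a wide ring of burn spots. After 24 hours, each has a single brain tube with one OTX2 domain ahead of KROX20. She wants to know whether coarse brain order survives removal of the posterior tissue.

These patterns arise as the neural plate regionalises and folds, so stain position reflects both identity and movement.

1. When can movement mislead? Excising the node and streak leaves a midline slot. Under loose confinement, the separated halves can collide and protrude backwards, putting OTX2 behind KROX20.

2. Does that apply here? It does not, because her transverse cut leaves the node in place and the neural plate unsplit.

3. How should she proceed? She should score order against the original axis as usual and conclude that it is preserved. Her cultures need no change.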